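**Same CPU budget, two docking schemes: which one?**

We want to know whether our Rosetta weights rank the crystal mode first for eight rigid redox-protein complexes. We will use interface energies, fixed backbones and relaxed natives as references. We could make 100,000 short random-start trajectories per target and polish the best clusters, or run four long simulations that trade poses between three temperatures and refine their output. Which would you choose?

**Top answer**

Ask how each scheme reaches answers you don't already have, since your reference needs no finding. A multitude of brief searches sounds thorough, but each inspects little beyond its starting point. Rivals that are difficult to hit drop out of the contest, and the supplied answer wins by default.

Under your first scheme, an incorrect interface could outscore the crystal mode yet never appear, so you would keep faulty weights. Standard RosettaDock can do exactly that with 100,000 decoys. Cluster polishing only revisits what was found, and two halves of the run can share the same gap.

Choose the second scheme, replica exchange, in which hot replicas escape and cold ones settle. Tune it to about 25% swap acceptance, run five million steps per simulation, and save every 1,000. Coarse ranking is unreliable, so refine all poses from the cooler two levels except those with interchain scores above +10. Compare them with 1,000 identically refined natives, and pass a target, provisionally, only if independent runs populate the same funnels and the native one is clearly deepest.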